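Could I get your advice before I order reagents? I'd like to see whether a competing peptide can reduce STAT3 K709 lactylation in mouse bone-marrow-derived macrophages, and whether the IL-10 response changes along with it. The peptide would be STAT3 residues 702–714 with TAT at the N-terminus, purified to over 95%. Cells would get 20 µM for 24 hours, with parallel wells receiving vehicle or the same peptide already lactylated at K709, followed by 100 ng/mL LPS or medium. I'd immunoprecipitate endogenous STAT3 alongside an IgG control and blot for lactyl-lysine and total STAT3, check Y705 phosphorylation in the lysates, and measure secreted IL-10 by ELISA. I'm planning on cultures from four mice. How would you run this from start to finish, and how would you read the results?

My first thought is that TAT or peptide loading could suppress signalling by itself. The lactylated peptide shares both, however, so that effect should appear with either peptide. Both also contain Y705 and might interfere with STAT3 activation, which the same control and the phosphorylation blot address.

The lactyl-lysine antibody sees any accessible lactylated site on STAT3. Other sites could mask a K709 decrease, so a flat blot is inconclusive, and assigning a decrease to K709 needs targeted mass spectrometry.

I would order the reagents as planned. I'd differentiate marrow in M-CSF for seven days, split each mouse's cells across all six conditions, and give peptide for 24 hours, checking viability. After adding LPS, I'd lyse wells at roughly 2–4 hours with phosphatase and deacylase inhibitors, and collect parallel supernatants at 6 and 24 hours. I'd wash the immunoprecipitates stringently, require a clean IgG lane, normalise lactylation to recovered STAT3, and compare within each mouse.

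Lower lactylation with only the unmodified peptide would support specific competition, and an accompanying IL-10 change would link the two without proving causation. Equal effects from both peptides would suggest a shared peptide effect. I'd read any Y705 change cautiously, since secreted IL-10 itself activates STAT3.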